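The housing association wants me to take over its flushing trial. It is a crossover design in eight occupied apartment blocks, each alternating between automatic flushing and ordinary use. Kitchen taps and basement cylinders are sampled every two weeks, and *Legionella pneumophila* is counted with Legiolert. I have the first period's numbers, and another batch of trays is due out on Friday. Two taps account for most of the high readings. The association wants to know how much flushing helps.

Comparing each tap with itself won't protect me here. If another species has settled in one and keeps filling its trays, I'll be measuring that species' response to flushing. True positives in the cylinder downstairs wouldn't rule this out.

Starting Friday, no tray gets discarded until randomly picked positives, large and small, have been sampled at BSL-2 and checked by *L. pneumophila* PCR. One failed well means testing the other positives and recalculating from those confirmed, or marking the tray unquantifiable. I'll estimate the flushing effect from confirmed counts only.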